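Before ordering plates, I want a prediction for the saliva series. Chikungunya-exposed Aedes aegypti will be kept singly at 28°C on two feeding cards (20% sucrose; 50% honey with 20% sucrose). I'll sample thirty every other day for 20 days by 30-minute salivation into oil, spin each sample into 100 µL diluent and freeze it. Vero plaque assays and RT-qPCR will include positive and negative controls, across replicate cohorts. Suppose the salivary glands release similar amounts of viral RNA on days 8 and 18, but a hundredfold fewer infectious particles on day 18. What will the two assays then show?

RT-qPCR will give similar results on days 8 and 18, while plaque counts will be about a hundredfold lower on day 18. The ratio of RNA copies to plaque-forming units will therefore rise about a hundredfold.

RT-qPCR counts a short stretch of RNA whether or not it belongs to a working particle, whereas a plaque requires virus that can enter a Vero cell, replicate and spread. Saliva samples are small, so the drop will probably appear partly as more negative wells. For illustration, a sample yielding 200 plaques on day 8 would yield about two on day 18, and one yielding 20 would usually yield none. The plaque-positive fraction should fall while the RNA-positive fraction holds.

Could the honey distort this comparison? To inactivate virus after collection, it would have to reach the sample at an active concentration, and do so far more on day 18. Mosquitoes have the same diet throughout, and any trace in nanolitres of saliva is diluted roughly ten-thousandfold or more. An effect inside the mosquito would concern why fewer infectious particles are released, and the assays would still report that fall correctly.

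I will order plates for both time points and the rest of the series, include the least diluted sample the assay allows, and record negatives as below the detection limit. RNA alone would overstate how much infectious virus the older mosquitoes deliver.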